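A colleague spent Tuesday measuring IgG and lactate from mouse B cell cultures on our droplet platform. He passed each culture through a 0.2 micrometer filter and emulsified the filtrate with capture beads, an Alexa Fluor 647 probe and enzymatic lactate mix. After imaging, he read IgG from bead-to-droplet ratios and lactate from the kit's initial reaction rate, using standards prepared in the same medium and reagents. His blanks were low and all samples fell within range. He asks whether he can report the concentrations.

Yes, his analysis is appropriate. This reagent combination becomes a concern when a living B cell is enclosed with it. Cell and lactate mix together can wipe out Alexa Fluor 647 fluorescence across the droplet, leaving that cell's IgG unmeasurable and skewing the population that remains. Standards without cells cannot predict that behavior.

Here, however, the filter removed the cells before any droplets were made. His samples are cell-free, just like his standards, and the dye is essentially stable in the mix under those conditions. Because the medium and reagents also match, the calibration represents what he measured. There is no reason to add live-cell comparisons, a scavenger treatment or a fading cutoff.

He should finish in the ordinary way, by summarizing the droplet readings for each filtrate, converting them with the matching curve and correcting for dilution during encapsulation. Droplets from one filtrate are technical replicates, so biological error bars should come from independent cultures. He can then report the values as the IgG and lactate concentrations accumulated in each culture's medium.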